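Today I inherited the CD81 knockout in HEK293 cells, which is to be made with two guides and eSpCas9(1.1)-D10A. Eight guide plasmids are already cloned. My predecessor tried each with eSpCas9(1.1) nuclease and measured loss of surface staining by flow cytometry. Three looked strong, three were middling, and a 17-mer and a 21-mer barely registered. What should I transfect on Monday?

I should test pairs directly with eSpCas9(1.1)-D10A, keeping all eight guides eligible. Weak nuclease guides can make good nickase partners, perhaps because D10A needs no RuvC cutting, so neither low activity nor odd length rules out the last two. I'll run every PAM-out, opposite-strand combination within about 100 bp in three independent replicates. My score will be the CD81-negative fraction around day 10, minus background, all divided by the day 3 transfected fraction. Some weak guides may stay weak, but I'll retire one only when all its pairs clearly lose.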